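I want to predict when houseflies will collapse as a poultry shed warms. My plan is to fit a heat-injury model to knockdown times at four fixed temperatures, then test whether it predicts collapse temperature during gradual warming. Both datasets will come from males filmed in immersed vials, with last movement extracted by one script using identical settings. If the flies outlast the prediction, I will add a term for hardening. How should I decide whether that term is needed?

Check the endpoints first, because scoring alone could imitate hardening. In this kind of housefly assay, automated knockdown precedes manual knockdown at fixed temperatures, while the same noise threshold gives higher collapse temperatures on ramps. The causes are unsettled, but both errors make flies seem to outlast your prediction.

Hand-score some videos from each fixed temperature and from the ramp, and calculate script minus observer separately. Your rig may differ, and neither assay's offset can stand in for the other's. If either disagrees, fit and test the model on manual scores before adding hardening.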